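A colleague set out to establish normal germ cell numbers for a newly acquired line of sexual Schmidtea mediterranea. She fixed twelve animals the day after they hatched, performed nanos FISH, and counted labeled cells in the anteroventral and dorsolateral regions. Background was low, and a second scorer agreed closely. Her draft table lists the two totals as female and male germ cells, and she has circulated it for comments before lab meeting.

The male column can stand, but the female column is likely to be about 2.5-fold too high. In animals this young, essentially all dorsolateral nanos-positive cells express piwi-1, whereas only around 40% of the anteroventral ones do. The remainder are probably somatic. Two careful scorers will agree on the inflated number because both are seeing real nanos expression.

She should repeat the stain on age-matched animals with nanos and piwi-1 in different channels, plus DAPI. After reading each channel independently, she should count only nuclei enclosed by both signals within an optical section, and record nanos-only cells separately. Clear neoblasts at the same depth and piwi-1 in nearly all the male cells will show that detection is adequate. Using klf4l instead would trade the overcount for an undercount, as close to half the female germ cells lack it.

For the meeting, she can multiply the female column by 0.4 and mark it as estimated. That value has not been widely checked, so the final table should use the fraction measured in her own line.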